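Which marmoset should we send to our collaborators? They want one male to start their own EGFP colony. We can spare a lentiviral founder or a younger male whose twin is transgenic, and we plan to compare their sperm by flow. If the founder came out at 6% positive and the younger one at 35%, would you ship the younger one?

Most people would tighten the gates, check his blood by PCR and ship him. He could pass both checks without being a carrier. Non-carriers with a transgenic twin can show about a third positive sperm even after dead cells, doublets, round cells and debris are excluded. Their blood and untreated skin routinely test positive too, because both contain the twin's cells. Whether those cells also cause the sperm fluorescence is unproven.

Meanwhile, 6% wouldn't disqualify your founder. Founders below a tenth can sire transgenic offspring.

Extract sperm DNA from both and run transgene PCR, including a host-gene reaction, wild-type DNA and a dilution of carrier DNA so you know what you can detect. Also establish skin fibroblast cultures, put them through a freeze and thaw, and grow them for 5 days or more before PCR for the transgene and beta-actin.

If the younger male's sperm DNA is negative, regard him as a probable non-carrier however bright he looks. Ship a male whose sperm and recultured fibroblasts both contain the transgene.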